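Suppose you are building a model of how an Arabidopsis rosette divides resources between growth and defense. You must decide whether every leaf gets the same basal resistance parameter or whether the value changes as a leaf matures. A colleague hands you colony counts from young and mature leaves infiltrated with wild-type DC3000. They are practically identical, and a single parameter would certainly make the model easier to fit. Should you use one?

You can't decide yet. DC3000 can flatten a real resistance difference, probably because its coronatine suppresses salicylic acid defenses, and your model would inherit that error. Have your colleague infiltrate both ages with a coronatine-deficient mutant and its parent at matched doses. After 48 hours, calculate young minus mature mean log₁₀ CFU/cm² for each strain, and test the age-by-strain interaction. If only the mutant grows better in young leaves, give mature leaves their own, higher resistance parameter. Laboratories disagree about this effect, so see whether it repeats in your plants before fitting anything.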